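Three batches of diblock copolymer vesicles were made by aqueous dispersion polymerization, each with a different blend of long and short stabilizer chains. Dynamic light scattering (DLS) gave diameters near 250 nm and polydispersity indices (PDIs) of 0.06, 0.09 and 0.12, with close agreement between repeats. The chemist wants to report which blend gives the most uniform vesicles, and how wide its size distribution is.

Each diffusing particle contributes a decay to the DLS signal, weighted by its scattering intensity. Similar decays add up to almost a single exponential, and PDI comes from the slight curvature left on a logarithmic plot. Traces of aggregate inflate that curvature, while small spheres barely register. Consequently, 0.06 can belong to a broader batch than 0.12, however repeatable the readings, and √PDI is an unreliable width.

A better measurement must respond strongly to spread. In small-angle X-ray scattering (SAXS), a thin shell of mid-membrane radius R scatters approximately as [sin(qR)/(qR)]², with minima at multiples of π/R. Differing radii fill these minima in, so surviving fringes reveal uniformity.

Therefore, record SAXS at about 1% w/w, reaching below q = π/R. Fit a vesicle model with separate Gaussian distributions for radius and membrane thickness, fixing the stabilizer's radius of gyration at √(contour length × Kuhn length/6). Model instrumental smearing, which also fills minima.

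Rank by σR/R, the radius standard deviation over its mean. Roughly 15% is relatively narrow and 30% is broad. Because small spheres can escape SAXS too, inspect every batch by transmission electron microscopy before naming a winner.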